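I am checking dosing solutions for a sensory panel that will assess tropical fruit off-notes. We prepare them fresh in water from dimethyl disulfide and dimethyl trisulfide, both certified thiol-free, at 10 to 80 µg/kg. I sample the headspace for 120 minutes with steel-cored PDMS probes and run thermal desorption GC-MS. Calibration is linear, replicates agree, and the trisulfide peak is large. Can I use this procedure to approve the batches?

Yes, your procedure suits these solutions. A large trisulfide peak deserves suspicion when a sample contains methanethiol, because a steel-cored probe may lose the thiol and return extra polysulfide, perhaps by oxidizing it. Your samples consist of water and thiol-free standards, freshly mixed. They offer no methanethiol to lose or convert, so you can read the peaks in the ordinary way.

Keep the PDMS probes and the 120-minute exposure, which is adequate for stable sulfides and tends to repeat well. Prepare aqueous calibrants spanning 10 to 80 µg/kg from an independent stock. Give calibrants and samples the same amount of internal standard, and match their volume, temperature and probe depth. Plot the analyte-to-internal-standard area ratio against concentration, then read each batch from that line.

Run replicates and include a blank after the highest standard to detect carryover. Probe performance is not uniform across laboratories, so confirm yours with a separately prepared check solution near 10 µg/kg. If that passes, approve every batch that falls within the panel's dosing tolerance.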